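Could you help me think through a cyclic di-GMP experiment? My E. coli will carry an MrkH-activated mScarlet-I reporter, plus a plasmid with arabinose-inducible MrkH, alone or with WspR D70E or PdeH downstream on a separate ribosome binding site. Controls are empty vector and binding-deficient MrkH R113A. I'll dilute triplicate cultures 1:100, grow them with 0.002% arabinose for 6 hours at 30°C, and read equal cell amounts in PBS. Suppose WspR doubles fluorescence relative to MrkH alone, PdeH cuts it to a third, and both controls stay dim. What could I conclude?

MrkH activates its target promoter when bound to cyclic di-GMP, so making more of the messenger with WspR should brighten the cells, and degrading it with PdeH should dim them. The dim empty vector shows that the signal needs MrkH, and the dim R113A mutant ties it to ligand binding.

Could adding a downstream gene simply change how much MrkH is made? It might shift transcript stability or expression burden somewhat, but MrkH keeps the same promoter and its own ribosome binding site, and induction is modest. To mimic your result, the two inserts would have to shift expression substantially in opposite directions, each happening to match its enzyme's activity. That is unlikely.

Provided the triplicates agree, you could conclude that the reporter gives an MrkH-dependent readout of both increases and decreases in cyclic di-GMP, with your strain's basal level inside its responsive range. The sixfold span between PdeH and WspR describes fluorescence accumulated during growth, and need not equal the fold change in messenger concentration.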